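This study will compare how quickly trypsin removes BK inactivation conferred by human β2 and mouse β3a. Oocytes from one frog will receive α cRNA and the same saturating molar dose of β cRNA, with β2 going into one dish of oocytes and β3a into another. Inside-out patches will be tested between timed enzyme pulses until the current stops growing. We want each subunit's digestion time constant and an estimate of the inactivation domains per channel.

Fit each group's recovery directly with f = [1 − exp(−t/τ)]^n. Here f is steady current divided by its fully digested value, t is cumulative trypsin exposure, τ is the digestion time constant and n estimates the domains per channel.

The matched doses can stay. Injected amounts become misleading when these subunits compete within one oocyte, where β2 dominates an equal mix. That design needs excess β3a and a fitted factor converting injected ratios into effective ones. Each oocyte here receives just one kind of β subunit, so neither adjustment applies.

We will deliver 0.05 mg/ml trypsin in zero calcium and test at +160 mV, followed by −160 mV, in 10 µM calcium. Patches lost before the plateau will be excluded because they cannot be normalized reliably.

We will fit patches individually, inspect residuals and report τ and n with confidence intervals for each subunit. An exponent near four will support full occupancy. Because β2 should digest roughly sevenfold more slowly, its patches will need longer exposure, while β3a will need closely spaced early measurements.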